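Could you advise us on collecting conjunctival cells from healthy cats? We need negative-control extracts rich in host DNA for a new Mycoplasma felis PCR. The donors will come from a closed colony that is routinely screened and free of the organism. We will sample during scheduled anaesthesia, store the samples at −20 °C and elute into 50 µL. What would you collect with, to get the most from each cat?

Silent infection in the donors is the usual fear with negative controls, and your colony screening covers it.

Give more thought to the fact that your collector has several jobs to do. It must meet the mucosa, free some cells, keep them on the way out and then yield them to the buffer. People shopping for a rich sample tend to select for the second job alone, and can lose more on the others than they gain.

For you, that would mean buying stiff cervical brushes, getting thin extracts, and needing more donors to make the same stock. Their disadvantage is probably partly a matter of fit in a small sac, and perhaps also of how bristles hold and release cells.

Buy small flocked swabs. Soft as they are, you can expect roughly five times the host DNA that a cervical brush gives from a healthy cat's conjunctiva, even with the animal asleep. Freeze them dry and use a buccal swab kit, since the advantage is less certain with other extractions. Then measure albumin in duplicate against a standard curve, and pool the extracts to the concentration you need.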